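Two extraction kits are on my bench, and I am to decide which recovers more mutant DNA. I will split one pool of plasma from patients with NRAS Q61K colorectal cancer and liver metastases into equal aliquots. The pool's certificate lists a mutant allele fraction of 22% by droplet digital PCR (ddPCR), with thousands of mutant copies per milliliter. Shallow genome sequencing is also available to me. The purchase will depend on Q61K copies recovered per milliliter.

Would sequencing add anything? It matters when a negative mutation test is taken to mean no tumor DNA. In this cancer, some ddPCR-negative plasma exceeds 5% by ichorCNA, the copy number estimate of tumor fraction, and interpreting that takes a measured background and independent tumor markers.

But my pool is at 22%, and I am only counting that one abundant mutation. I have no negative to interpret and no low burden to estimate. I'll extract replicates, run ddPCR with the usual controls and adequate input, and choose the kit that recovers more copies.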